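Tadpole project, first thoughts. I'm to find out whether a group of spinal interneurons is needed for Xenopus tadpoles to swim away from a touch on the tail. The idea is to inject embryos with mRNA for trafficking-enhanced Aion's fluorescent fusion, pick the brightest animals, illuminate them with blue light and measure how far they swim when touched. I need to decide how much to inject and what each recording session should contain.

I'll start with a low dose and record touch responses before any activating light. In fly larvae, strong expression of this opsin impairs nociceptive behaviour before activation, while weaker expression suffices for silencing. That rests on a single assay in one neuron pair, so for tadpoles I have to measure the baseline. Picking the brightest animals could select ones that already swim poorly. I'll compare a short dose series with identically reared siblings given the fluorescent tag alone, and use the lowest dose that inhibits after blue light while matching them beforehand.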